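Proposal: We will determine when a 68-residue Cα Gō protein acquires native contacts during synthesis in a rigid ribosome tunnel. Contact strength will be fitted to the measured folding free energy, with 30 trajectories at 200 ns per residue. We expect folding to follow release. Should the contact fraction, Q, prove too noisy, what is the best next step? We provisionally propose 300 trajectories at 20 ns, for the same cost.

Review: Overstabilisation would be my standard query, but the free energy fit covers it. The fallback, however, multiplies the flow into a confined region without helping anything leave. Once inflow exceeds what diffusion can remove, the local concentration rises.

Here that would bring residues together inside the tunnel and shift Q upward. The narrower error bars could then make an artefact look like convincing early folding.

Accelerated growth can create excess native contacts, probably by crowding, and a single tenfold step from a sound setting can suffice. The interval must accommodate outward transport even when folding follows release.

Please check 200 against 2,000 ns, and then 20 against 200 ns before any speedup, with 30 to 50 independent trajectories per setting. Compare mean Q and its uncertainty at each length. Reject any interval that raises Q, and put the additional trajectories into the shortest one that reproduces its slower profile.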